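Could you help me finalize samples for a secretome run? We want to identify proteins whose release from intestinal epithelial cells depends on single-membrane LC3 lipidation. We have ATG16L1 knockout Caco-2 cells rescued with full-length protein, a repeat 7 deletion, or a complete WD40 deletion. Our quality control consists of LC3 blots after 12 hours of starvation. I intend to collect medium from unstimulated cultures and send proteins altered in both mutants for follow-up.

The customary check is one stimulated endpoint, but it can approve cells whose canonical autophagy is defective. Complete WD40 deletion can delay induction by hours and reduce basal degradation to roughly knockout levels, which matters greatly for your unstimulated cultures. Deleting one repeat is worse. The disrupted propeller essentially eliminates lipidation and can stop FIP200 from binding its retained site. Your shared hits could therefore reflect general autophagy failure.

Before booking the instrument, replace the repeat 7 mutant with K490A and match expression across stable lines, keeping parental and knockout controls. Starve them for 0, 1, 3, 6 and 12 hours. Obtain flux by subtracting loading-normalized LC3-II without bafilomycin from that with it.

Then measure resting degradation using an 18-hour azidohomoalanine pulse, a two-hour chase and a reading 12 hours later. Compare retained label directly between untreated lines. Proceed with K490A if both assays match full-length rescue.

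Whole-domain deletion has seemed benign in other laboratories, so these checks should determine how you interpret it in Caco-2.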